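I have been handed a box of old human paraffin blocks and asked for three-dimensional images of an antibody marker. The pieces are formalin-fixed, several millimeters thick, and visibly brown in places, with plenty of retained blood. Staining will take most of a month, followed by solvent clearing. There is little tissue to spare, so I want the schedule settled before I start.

Peroxide probably won't dim all that pigment, so I need copper sulfate. My main decision is when. Habit from sections says last, but in a cleared block that would suppress the label I had spent a month putting in, and I couldn't count on washing it back. Copper therefore goes ahead of every antibody. Will it wear off? It shouldn't, because the suppression persists for weeks.

Once I have dewaxed, delipidated, bleached, and washed, I'll give the pieces three dark hours in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, rocking at room temperature. PBS follows for an hour, another hour, and overnight. Only then will I permeabilize, block, stain, and clear.

I shouldn't assume success, since the case for this order is qualitative and other groups' experience is uneven. I'll divide one block into pretreated and untreated pieces, with no-primary partners, and keep the microscope settings constant. At both rim and core, I want lower background without a drop in background-subtracted signal.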